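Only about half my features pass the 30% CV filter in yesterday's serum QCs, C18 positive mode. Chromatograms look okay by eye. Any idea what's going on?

My best bet is signal drift or lots of weak, badly integrated features, neither of which shows in a total ion chromatogram. Plot QC intensities against injection order, then CV against intensity and retention time.

A smooth trend, or odd first injections, points to drift or poor conditioning. Drop the conditioning injections and apply QC-based LOESS correction. Next time, start with eight to ten QCs and repeat one every six to eight samples. If just one QC is off, check for a short injection and exclude it if confirmed.

If the failures are mostly weak, inspect twenty of them. Split peaks, misalignment and missing values counted as zeros all inflate CVs, so adjust peak picking, turn on gap filling, and remove features below three to five times the blank. Half passing isn't unusual for an unfiltered table.

Failures concentrated late in the gradient suggest lipid buildup or poor solubility, which calls for a longer wash with isopropanol or more organic in the sample solvent.

If strong peaks scatter randomly, inject one vial six times. Tight results implicate extraction or vial differences, while scatter points to the injector or spray, so purge the former and clean the source before rerunning. If your internal standards are within about 10 to 15%, try reprocessing first, as yesterday's data are probably usable.

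If extraction is the culprit and you use plain acetonitrile, try bringing the serum to 1% formic acid before adding solvent, which may tighten CVs by freeing protein-bound metabolites. Compare five pool extractions each way, check your key analytes, and only switch between studies.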